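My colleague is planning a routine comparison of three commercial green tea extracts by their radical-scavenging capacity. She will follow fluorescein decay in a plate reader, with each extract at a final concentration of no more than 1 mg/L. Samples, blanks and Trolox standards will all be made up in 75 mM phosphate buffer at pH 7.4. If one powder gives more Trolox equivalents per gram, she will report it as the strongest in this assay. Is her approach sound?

Her approach is sound. Tea extracts complicate an antioxidant comparison when they bring enough acid to overcome the buffering of the water around them. That happens in milk-free margarine, where a commercial extract at about 0.2%, amounting to grams per litre of water, lowers the water phase from nearly pH 8 to a little above 4. Sample and control then differ in both antioxidant content and acidity.

Her wells hold at most a milligram of extract per litre in 75 mM phosphate, close to the pH at which that buffer works best. Even if a powder consisted entirely of a small organic acid, it would supply only a few hundredths of a millimole of acid per litre, and the buffer would exceed it more than a thousandfold. It makes no difference whether any acid comes from the leaf, the manufacturer or processing. Samples, standards and blanks all sit at the same pH.

She should run the plate as designed and rank the three powders by Trolox equivalents per gram.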